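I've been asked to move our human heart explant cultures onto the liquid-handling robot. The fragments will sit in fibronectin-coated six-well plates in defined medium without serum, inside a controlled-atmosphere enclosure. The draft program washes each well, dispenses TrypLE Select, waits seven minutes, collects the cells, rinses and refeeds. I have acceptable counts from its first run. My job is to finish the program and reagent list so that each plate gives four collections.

That first run tells me little about the next three, because those cells grew before any enzyme touched the wells. TrypLE probably takes the fibronectin off too, and our medium may offer no replacement. New cells could then clump or crawl back into the tissue. Extra washes would not fix that.

I need a fibronectin reservoir on the deck. After every collection from a plate we are keeping, the robot will rinse gently, cover the well bottoms and fragments with 10 µg/mL fibronectin in saline, hold for 30 minutes at 37°C and exchange it for complete medium. If the hold blocks the schedule, I can put 10 µg/mL in the fresh medium instead.

I'll image the wells for outward spreading and trigger collection near confluence. Aggregates beside bare plastic will make me check adhesion first.

Support for this is slim, and the effect may depend on the setup. I'll split several donors' tissue by mass among the draft program, recoating and supplemented medium, then budget from viable cells per milligram and second-to-first harvest ratios.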